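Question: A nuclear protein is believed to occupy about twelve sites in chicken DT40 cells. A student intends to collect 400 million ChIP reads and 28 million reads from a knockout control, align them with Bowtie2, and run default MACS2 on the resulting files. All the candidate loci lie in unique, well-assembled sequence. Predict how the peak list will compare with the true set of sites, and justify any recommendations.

Model answer: Gaps and repeats in the chicken assembly are an obvious worry, but they do not affect the candidate loci.

More significant is the reliance on normalisation to reconcile measurements of very different size. Multiplying counts by a fraction and keeping a random fraction of the observations are different operations. An analysis with several processing steps may respond differently to each, so extra data need not mean extra discoveries.

In this design, the ChIP is about fourteen times deeper than the knockout. The list may contain only six or so sites, making the protein look more selective than it is. This prediction cannot be derived from first principles. It rests on experience with one factor in early MACS2. Duplicate removal might cap narrow peaks while background keeps growing, but the cause has not been established.

The student should recognise that MACS2's scaling does not amount to subsampling, and that subsets near the control's depth can give twice as many peaks. About five random subsets of 30 million reads should be drawn before duplicate removal and called against the knockout at q = 0.05. A full-library call will show the size of any loss.

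Completeness is then tested by calling each subset with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the estimated fragment length. Peaks consistently passing 0.01 in pairwise irreproducible discovery rate analysis should match the default subset calls. If they don't, other subset depths should be tried in search of a stable list.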